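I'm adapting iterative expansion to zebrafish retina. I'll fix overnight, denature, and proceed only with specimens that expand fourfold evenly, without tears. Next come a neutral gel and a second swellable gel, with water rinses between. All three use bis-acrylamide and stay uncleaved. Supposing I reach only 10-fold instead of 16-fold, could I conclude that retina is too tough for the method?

Incomplete denaturation is the usual suspect, but your requirement for clean, even expansion in the first round makes it a poor first explanation.

I'd look at the fact that you run the same reaction three times in one place. Each product is present while the next is forming, and any unused attachment points let it join in. Layers meant to slide past each other can end up fastened together.

Your earlier gels could be fastened to the last one in this way, which would probably limit its swelling. You might then blame the retina for a limit set by the gels. That is only a suspicion for your tissue, and excess cross-linker or poor acrylate could also give a low figure.

The attachment points are vinyl groups left where bis reacted at just one end, and rinsing can't remove them. Use them up after both the first and the neutral gel, with 0.2% ammonium persulfate and 0.2% TEMED in pure water, without monomer, for 2.5 hours at 37 °C. Follow with two 30-minute water washes, one at 37 °C and one at room temperature. Run treated and untreated sections together, measuring landmarks at each stage. If bonding is the limit, the treated ones should swell further in the last step.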